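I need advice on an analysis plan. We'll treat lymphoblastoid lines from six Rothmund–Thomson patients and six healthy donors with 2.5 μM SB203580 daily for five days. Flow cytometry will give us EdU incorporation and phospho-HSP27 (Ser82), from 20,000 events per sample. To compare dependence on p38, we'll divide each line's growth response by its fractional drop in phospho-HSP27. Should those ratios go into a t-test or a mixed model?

Look at the denominator before choosing. It assumes that a remote consequence of inhibition means the same thing in both groups. If other enzymes sustain that consequence more in one group, dividing by it manufactures a group difference, which no statistical model or extra replication will remove.

Ser82 is a target of MK2, downstream of p38, but of other kinases too. In Rothmund–Thomson fibroblasts, SB203580 can block p38 without lowering this signal, although it does lower it in normal fibroblasts. Support for that is limited, the cause is unknown, and your lymphoblastoid lines may differ. If they behave similarly, though, you'll divide patient responses by nearly zero, and could report an enormous dependence on p38 that isn't there.

First establish inhibition in every line at the direct substrate. Take lysates from cycling vehicle and drug cultures on your five-day schedule and probe for total MK2, separating the 45–50 kDa region clearly. A line passes if its vehicle doublet loses the upper, activated band and keeps the lower. A missing doublet leaves it undecided. You can report upper/(upper + lower) intensity, but it has no validated cutoff. Then drop the HSP27 denominator, and compare growth responses among the lines that pass on MK2, with donor as the unit of replication.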